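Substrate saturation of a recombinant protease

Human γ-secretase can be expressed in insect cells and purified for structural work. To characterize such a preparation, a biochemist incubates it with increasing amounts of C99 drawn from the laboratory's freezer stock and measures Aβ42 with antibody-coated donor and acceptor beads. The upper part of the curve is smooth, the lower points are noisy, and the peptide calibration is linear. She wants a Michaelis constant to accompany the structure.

Each reading arises when antibodies bring a donor bead close to an acceptor bead. Calibration assumes that both bind one Aβ molecule. If the product aggregates, they can instead attach to different molecules in a cluster, and the extra light weighs most heavily where product is scarce.

This is the proposed, though unproven, reason that frozen C99 can disturb the foot of a curve while leaving the top intact. Limited observations suggest that the disturbance grows with storage, notably after a week at −80°C. Synthetic calibrators do not reproduce it, and averaging more wells cannot eliminate it.

The remedy is to repeat the titration with C99 taken directly from purification, pausing only to neutralize and quantify it. Samples are read promptly against standards containing equal C99. Reactions from the foot of the curve are also diluted serially, and each result is converted back:

Original concentration = measured concentration × dilution factor.

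Values that agree within replicate error identify a usable range. Without such a range, the experiment needs another fresh preparation. Validated rates are fitted to v = Vmax[S]/(Km + [S]), giving an apparent Km specific to Aβ42.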